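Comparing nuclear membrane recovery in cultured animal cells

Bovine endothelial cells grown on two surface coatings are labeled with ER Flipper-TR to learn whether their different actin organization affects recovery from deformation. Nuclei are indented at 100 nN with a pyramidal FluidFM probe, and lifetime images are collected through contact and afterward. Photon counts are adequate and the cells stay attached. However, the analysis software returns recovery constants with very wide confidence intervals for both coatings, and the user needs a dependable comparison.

Replace the pyramid with a sharpened cylinder, and inspect the frames on either side of retraction before fitting anything else.

The likely cause is that extracting a pyramid stresses the cell a second time. Lifetimes in the envelope, ER and contact site then exceed those reached during indentation, and a simple decay cannot describe the trace. Antifouling treatment does not prevent this. After a cylinder exits, lifetime holds or drops slightly. Its load is also more confined, which can bring out actin drug effects missed with pyramids and may help with this comparison.

1. Install a cylinder with a 50° bevel and 1 µm aperture. Wherever pyramids remain necessary, pair them with cylinders of similar stiffness. Matching envelope signals under load do not make the shapes interchangeable.
2. Test increasing forces at an approach speed of 1 µm/s. Look for puncture at about 10–50 nN with cylinders and 50–100 nN with pyramids. Envelope lifetime may dip as a cylinder enters, while a pyramid may give no such sign. Assume penetration at 150 nN.
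3. Standardize the hold and retraction speed. Record images lasting 18–40 seconds before contact, continuously under load, right after removal and some five minutes later.
4. Segment the three regions. Apply a two-exponential reconvolution with the short component fixed in each image, and read the long component.
5. For each cell and region, subtract baseline from indented lifetime to obtain the loading response. Subtract the last contact value from the first value after removal to obtain the withdrawal response. If that is positive, do not treat it as passive relaxation.
6. Confirm that any rise outstrips drift in unprobed cells and creep in cells pressed for an equal total time.

This guidance rests on small samples of one human cell line, so establish the rise's presence, magnitude and duration in a bovine pilot. Because Flipper senses lipid packing, a lifetime difference between coatings does not by itself demonstrate a mechanical one.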